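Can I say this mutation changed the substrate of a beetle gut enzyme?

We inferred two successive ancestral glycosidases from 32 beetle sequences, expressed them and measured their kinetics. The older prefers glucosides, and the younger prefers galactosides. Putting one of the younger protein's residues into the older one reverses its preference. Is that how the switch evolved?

Best answer: You have shown sufficiency. With few sequences, later independent gains can be reconstructed as one ancient change, and the misdated residue would still work in your assay.

Collect every usable homolog, including transcriptomes, early-branching members of each lineage and close outgroups. Rebuild the tree and both ancestors, check the site's posterior probabilities at each, and count origins. If only separate nested clades carry the residue, suspect convergence, even if the ancestral kinetics are unchanged. Call it the likely cause only if it stays on that branch and switches the revised older ancestor.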